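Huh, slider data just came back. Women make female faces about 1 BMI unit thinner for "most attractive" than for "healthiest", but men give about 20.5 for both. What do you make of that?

My best bet is that the women are applying a thin ideal that they distinguish from health, while the men treat the two questions as much the same. One BMI unit is about 2.7 kg at average female height, so it is modest but plausible.

Before building on it, test the interaction between participant sex and question, since an effect in women and none in men doesn't itself establish a difference. I'd use a mixed model with random effects for participants and faces, including slopes for question. Look at the confidence interval on the men's difference, and at the absolute settings too. If women put health near 20.5 and attractiveness near 19.5, everyone agrees about health and the thin ideal reading is strong. If they give 21.5 and 20.5, the disagreement is really about what looks healthy.

The main rival is that the men weren't discriminating much, especially if 20.5 is near the middle of your slider. Plot their settings against starting position and look at response times. Quick responses that follow the start point suggest low effort, whereas convergence from both ends suggests a real preference, provided it isn't simply the midpoint. If everyone answered both questions, also compare first blocks only. Men may have repeated their earlier answer, or women may have inferred that you wanted two different ones.

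If it holds up, I'd run it again with a shifted BMI range and add a question asking women what they think men find most attractive. An answer near their own attractiveness setting would suggest they misjudge men's preferences, while one near 20.5 would suggest a standard of their own. Include the SATAQ-4, because women who internalise the thin ideal more should show the bigger gap.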